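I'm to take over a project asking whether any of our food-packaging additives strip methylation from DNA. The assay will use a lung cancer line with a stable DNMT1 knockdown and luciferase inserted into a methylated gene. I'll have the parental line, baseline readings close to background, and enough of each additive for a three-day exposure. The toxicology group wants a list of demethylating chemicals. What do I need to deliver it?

The easy route would be to list everything that glows, but light only tells me that the gene is expressed. In some cells with scarce, truncated DNMT1, inhibitors of EZH2, EED or class I HDACs can activate a methylated reporter on their own and leave its methylation as it was. That hasn't been established for a knockdown like mine, which is a reason to test it. My low baseline is no reassurance, because a sensitive reporter can be silent until a drug arrives.

First, I'll plate the knockdown and parental cells side by side. Each gets four separate treatments for 72 hours: vehicle, 1 µM tazemetostat to inhibit EZH2, 300 nM mocetinostat to inhibit class I HDACs, and 200 nM decitabine as the demethylating control. I'll read luciferase where it is present and use qPCR of the native gene to compare the two lines.

Second, I'll use that result to plan the workload. If either tazemetostat or mocetinostat raises expression, I should expect some hits that don't demethylate. If decitabine is the only one that works, such hits are less likely at this locus. If I can't fit the pilot in, I'll budget as though they will turn up.

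Third, I'll run the additives and treat the bright wells as leads. However the pilot turns out, each lead gets bisulfite sequencing of the promoter alongside vehicle-treated cells. This step matters most, because it measures the thing the toxicologists are asking about.

Fourth, where expression climbs and methylation holds steady, I can use qPCR to see whether the native gene responds, and ChIP to look for lower H3K27me3 or higher H3K27ac.

I'll report those additives separately as reporter activators. Only the ones that reduce promoter methylation will go on the list of demethylating chemicals.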